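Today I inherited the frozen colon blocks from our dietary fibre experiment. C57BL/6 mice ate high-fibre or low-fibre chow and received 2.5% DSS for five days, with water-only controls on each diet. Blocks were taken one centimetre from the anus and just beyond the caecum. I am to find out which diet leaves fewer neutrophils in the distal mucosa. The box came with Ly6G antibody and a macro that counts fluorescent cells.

That macro would count the gut lining too. At one centimetre, I should expect absorptive colonocytes rich in Ly6G even in water controls, although epithelium near the caecum should have little or none. Whichever diet preserves more lining could look more infiltrated, and subtracting controls cannot fix a contribution that changes with injury.

I'll order antibodies against neutrophil elastase and E-cadherin to use with DAPI. The revised macro must assign epithelial cells first and accept only elastase-positive, E-cadherin-negative cells. I'll verify ring-shaped or lobed nuclei in a sample and handle crypt abscesses and intraepithelial neutrophils by eye. Because DSS causes swelling, my readout will be each mouse's neutrophil total divided by millimetres of muscularis mucosae examined.

The evidence for this pattern is mostly from BALB/c females, so I'll first run the panel plus Ly6G on our healthy proximal, healthy distal and DSS tissue. Water controls should give nearly zero neutrophils. If the macro traces unbroken rows along the surface, I'll correct it before comparing diets.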